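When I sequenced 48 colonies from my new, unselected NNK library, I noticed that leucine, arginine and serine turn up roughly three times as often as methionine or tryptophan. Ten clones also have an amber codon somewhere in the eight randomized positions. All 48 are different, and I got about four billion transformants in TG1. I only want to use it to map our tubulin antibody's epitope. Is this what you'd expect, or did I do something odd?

Yes, that's what a healthy NNK library looks like. Of its 32 codons, leucine, arginine and serine get three each, while methionine and tryptophan get one. Amber is also one in 32, so about 22% of clones with eight randomized positions should carry at least one, or roughly 11 of your 48. TG1 partially suppresses amber as glutamine, so read it that way in any hits.

Four billion transformants is ample for epitope mapping, so go ahead. I'd do two or three rounds, preclearing on an isotype-matched antibody, then sequence 20 to 40 clones and align the shared motif with tubulin.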